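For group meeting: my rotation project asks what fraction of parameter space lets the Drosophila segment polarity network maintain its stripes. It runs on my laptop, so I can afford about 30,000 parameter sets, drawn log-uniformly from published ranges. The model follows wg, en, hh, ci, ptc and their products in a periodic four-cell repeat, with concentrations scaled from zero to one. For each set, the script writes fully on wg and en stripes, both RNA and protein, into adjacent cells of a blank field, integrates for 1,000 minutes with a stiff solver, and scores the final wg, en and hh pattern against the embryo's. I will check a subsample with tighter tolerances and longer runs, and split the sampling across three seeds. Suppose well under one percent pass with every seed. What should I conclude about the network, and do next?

Suppose we get 0.3 percent, or 90 passes. The counting error is about ten, so sampling noise cannot explain the low rate, and our tighter, longer runs should catch solver errors and slow drift. But low need not mean fragile. With around fifty parameters, letting each independently take 90 percent of its range leaves only half a percent of the whole space.

We should also ask what those failures failed to do. We want to measure maintenance, yet we start with only wg and en, leaving hh, ci, ptc and their products at zero. The signals that support and confine the stripes must be built while the stripes are already decaying. Ci has to be transcribed and translated before it can support wg, then cleaved with the help of Ptc before it can repress en. If molecular lifetimes run from several minutes to a hundred or so, those steps take tens of minutes, about as long as our initial products last. The wg stripe could fade before support arrives, or Wg could switch on en in the wrong neighbour before any repressor exists.

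Because the network has several stable states, that early upset can be permanent. A parameter set perfectly able to hold the finished pattern would then fail, and every seed and longer run would agree because they share the same start. The timescales overlap enough to make this a real risk, though we cannot tell yet whether it costs a few passes or most of them.

For now, we can conclude only that few sets reach the target from this particular starting state. Next we rerun the same 30,000 sets from the complete pattern, with hh in the en cell, ci outside it, ptc flanking it, and the proteins first equilibrated with those RNAs held fixed. We then release everything for 1,000 minutes and report the fraction that keeps its stripes as our estimate of maintenance.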